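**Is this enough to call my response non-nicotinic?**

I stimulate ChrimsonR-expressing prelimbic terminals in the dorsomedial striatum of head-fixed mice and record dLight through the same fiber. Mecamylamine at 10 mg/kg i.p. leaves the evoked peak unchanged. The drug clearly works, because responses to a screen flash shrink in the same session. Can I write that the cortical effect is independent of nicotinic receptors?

**Best answer:** Not yet. That dose can suppress sensory dopamine while sparing an optogenetic response that does depend on nicotinic receptors, so your flash control cannot validate the negative result.

Deliver the drug at the recording site through an optofluid cannula (a fiber with a drug channel), even if that requires new mice. Record a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for about 10 minutes, and record again. Compare 100 × post-infusion peak / baseline peak with saline sessions in the same animals. Expect to lose roughly half or more, though these settings are only a starting point.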